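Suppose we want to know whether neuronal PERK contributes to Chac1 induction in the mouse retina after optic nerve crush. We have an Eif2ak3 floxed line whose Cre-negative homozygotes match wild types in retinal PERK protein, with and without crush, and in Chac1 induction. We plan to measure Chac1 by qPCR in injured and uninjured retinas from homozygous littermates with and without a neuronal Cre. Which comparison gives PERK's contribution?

Start with what each retina reports. Let W be the rise in Chac1 after crush in wild types, F the rise in Cre-negative homozygotes, and K the rise after deletion. We want W − K, but the littermate design measures F − K. These are related by:

W − K = (W − F) + (F − K).

The littermate comparison therefore gives the full contribution when W − F is close to zero, meaning that the floxed allele leaves the response intact.

That condition can fail. Homozygotes for the Atf4 floxed allele MGI:4360510, in one colony if not more, lack detectable ATF4 induction in injured dorsal root ganglia without Cre. Adding Cre then has little left to remove, and an important gene can appear irrelevant. This is why an unvalidated allele is first compared with wild type at the protein level under inducing conditions.

Here, the Cre-negative retinas already match wild types in both PERK protein and the injury response. The first term drops out, leaving F − K. Confirm that Cre removes PERK from the targeted neurons, and use the Cre-negative littermates as controls.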